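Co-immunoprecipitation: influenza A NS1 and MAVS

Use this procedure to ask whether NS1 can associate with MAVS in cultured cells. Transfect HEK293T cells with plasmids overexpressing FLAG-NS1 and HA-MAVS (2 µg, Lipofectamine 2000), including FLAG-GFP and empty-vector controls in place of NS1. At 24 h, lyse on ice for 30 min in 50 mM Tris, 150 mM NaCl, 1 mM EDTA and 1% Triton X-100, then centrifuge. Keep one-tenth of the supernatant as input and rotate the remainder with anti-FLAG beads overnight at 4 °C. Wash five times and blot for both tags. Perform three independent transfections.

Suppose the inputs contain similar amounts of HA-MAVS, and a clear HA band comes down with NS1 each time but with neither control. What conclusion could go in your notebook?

I'll begin with concentration. As a rough estimate, a million to ten million copies of a transfected protein in a two-picolitre cell gives 1 to 10 µM, probably tens to hundreds of times the native MAVS level. That could populate a weak complex that is rare during infection. However, NS1 is abundant in infected cells too, and the question is only whether the two can associate. Overexpression limits how far I extend the result, but doesn't overturn it.

Next I consider lysis. A few microlitres of cells in roughly half a millilitre of buffer means about a hundredfold dilution, followed by many hours in which complexes can separate or form. Dilution and five washes work against fleeting contacts, so a clear, repeatable band suggests a reasonably stable assembly. Some could form overnight, and RNA or another protein such as RIG-I could bridge the partners, so I can't claim direct contact.

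Could aggregated MAVS simply stick to the beads? To explain the result, it would have to do so only in the NS1 samples. With similar MAVS inputs and clean FLAG-GFP and empty-vector pulldowns, general stickiness is unlikely, provided the FLAG blot shows that GFP was captured comparably.

I would write: "HA-MAVS specifically co-immunoprecipitated with FLAG-NS1 from co-transfected HEK293T cells in three independent experiments, indicating that NS1 can associate with MAVS under these overexpression conditions. Direct binding and association with endogenous MAVS during infection were not tested."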